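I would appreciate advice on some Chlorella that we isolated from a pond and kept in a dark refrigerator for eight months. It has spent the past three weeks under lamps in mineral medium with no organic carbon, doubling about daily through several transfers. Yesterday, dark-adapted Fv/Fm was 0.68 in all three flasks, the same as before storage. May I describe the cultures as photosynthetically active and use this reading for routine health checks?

Dark-adapted Fv/Fm reports the potential efficiency of the photosystem II that fluoresces, and does not itself show sustained electron flow. That matters when cells come straight from prolonged storage and the ratio is the only sign of activity. Such cells can give a respectable value with no detectable transport, so they need a light curve.

Your cultures, however, are doubling daily with light as their energy source. Stored reserves could not support that through three weeks of transfers, so they must be photosynthesising. Go ahead and call them active, and read Fv/Fm as the ordinary stress indicator it is.

Take samples at the same time of day and at similar cell densities. Zero the instrument on filtered medium, dark-adapt for a consistent period such as fifteen minutes, and calculate (Fm − Fo)/Fm. Your 0.68 is normal for Chlorella and matches its own baseline, so it gives no sign of photosystem II stress. Report it alongside the growth rate, and look into light, nutrients or temperature if it shows a sustained fall.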